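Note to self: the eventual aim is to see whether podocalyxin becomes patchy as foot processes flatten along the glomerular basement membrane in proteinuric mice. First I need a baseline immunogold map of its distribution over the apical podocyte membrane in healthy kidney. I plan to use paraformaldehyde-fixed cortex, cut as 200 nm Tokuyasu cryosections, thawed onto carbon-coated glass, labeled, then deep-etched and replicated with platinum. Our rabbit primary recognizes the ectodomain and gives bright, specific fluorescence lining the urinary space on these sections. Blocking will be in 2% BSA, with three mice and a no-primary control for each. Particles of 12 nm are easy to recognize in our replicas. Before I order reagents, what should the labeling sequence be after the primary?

The primary already gives bright, specific fluorescence on these sections, so the epitope survives fixation and is accessible. Gold conjugates penetrate less well than fluorescent ones, but the ectodomain faces the open urinary space, and the replica shows exposed surfaces anyway. I see little reason to permeabilize or to use ultrasmall gold with enhancement, especially as 12 nm particles are easy to recognize under our platinum.

Since the eventual question is patchiness, I have to consider whether labeling could create patches. Antibodies can gather incompletely fixed membrane proteins, but podocalyxin is tethered to actin and the tissue is aldehyde-fixed, so I expect little movement. Several secondary conjugates can also bind one primary. Those groups should span only tens of nanometers, however, and I would be interpreting variation over hundreds, on the scale of foot processes.

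Protein A gold would come closer to one particle per primary, but it also binds some mouse IgG. That could matter later, when proteinuric glomeruli leak immunoglobulin into the very space I am mapping. An anti-rabbit secondary adsorbed against mouse should avoid this and let me keep the same reagent throughout. The planned BSA block and no-primary controls seem adequate for ordinary background.

The label must then survive rinsing and freezing. Glutaraldehyde applied after the gold should secure it without threatening antibody recognition, while a final water rinse should remove salts that would otherwise obscure the etched surface.

I will order 12 nm gold goat anti-rabbit IgG, cross-adsorbed against mouse. After the primary, I will wash five times for two minutes in PBS with 0.1% BSA, incubate with the conjugate in blocking buffer for an hour, and repeat the washes before rinsing in plain PBS. Then come ten minutes in 2% glutaraldehyde, thorough water rinses, freezing, etching and replication, with the sections kept wet until frozen. My one added check is to inspect the diluted conjugate on a grid for aggregates. I am fairly confident this will give a sound baseline.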